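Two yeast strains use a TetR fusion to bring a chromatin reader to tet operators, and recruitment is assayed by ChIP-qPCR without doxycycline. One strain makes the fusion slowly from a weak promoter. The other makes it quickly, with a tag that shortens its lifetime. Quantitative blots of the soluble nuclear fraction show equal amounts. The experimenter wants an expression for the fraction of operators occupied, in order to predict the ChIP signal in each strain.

The usual prediction is θ = C/(C + Kd), with occupancy θ, free concentration C and Kd = koff/kon. It gives both strains the same answer because it wrongly treats dissociation as the only exit from DNA.

Empty sites fill at rate kon × C × (1 − θ). If bound protein can be degraded with rate constant kdeg, occupied sites empty at rate (koff + kdeg) × θ. Equating these at steady state gives

θ = C/(C + Kd,app), where Kd,app = (koff + kdeg)/kon.

Synthesis affects only C, while degradation also multiplies the apparent Kd by 1 + kdeg/koff. Far below saturation, occupancy falls by that same factor. The penalty fades when C saturates the sites or dissociation greatly outpaces degradation.

For a tight binder, therefore, keep free protein low with the weak promoter and stable fusion. Evidence for this model is qualitative and comes from LacI, and a tag can interfere directly. Measure the TetR penalty by running ChIP across several expression levels for each fusion and comparing enrichment at equal soluble concentration.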